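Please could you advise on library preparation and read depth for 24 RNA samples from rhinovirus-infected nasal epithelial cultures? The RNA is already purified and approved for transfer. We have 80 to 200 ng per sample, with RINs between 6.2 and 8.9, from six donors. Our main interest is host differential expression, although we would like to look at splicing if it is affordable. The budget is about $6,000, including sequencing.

I'd use stranded, rRNA-depleted libraries sequenced at 2 × 150 bp, aiming for about 50 million read pairs each. Depletion handles your RIN range better than poly(A) selection, which adds variable 3′ bias and enriches polyadenylated rhinovirus RNA.

1. Check concentration by Qubit and DV200 (ideally above 70%), and DNase treat if you haven't already.
2. Use equal input, around 50 ng, with a kit such as KAPA RNA HyperPrep with RiboErase or Illumina Stranded Total RNA. Prepare all 24 together with unique dual indexes.
3. Ask for a shallow run first. Viral RNA survives depletion too, so heavily infected samples may need a larger share of the pool.
4. Allow roughly $2,400 to $3,600 for libraries and $1,500 to $2,400 for 1.2 billion pairs, about one NovaSeq X 10B lane. Get quotes, as the upper end leaves no reserve.
5. Align to a combined human and viral reference, then analyse host counts in DESeq2 with donor in the design.

That depth is ample for differential expression and should reveal substantial splicing changes in well-expressed genes with rMATS or LeafCutter. Subtle events need nearer 100 million pairs.

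If quotes come in high, keep all six donors and drop to 30 million pairs. You can resequence the same libraries for splicing later.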